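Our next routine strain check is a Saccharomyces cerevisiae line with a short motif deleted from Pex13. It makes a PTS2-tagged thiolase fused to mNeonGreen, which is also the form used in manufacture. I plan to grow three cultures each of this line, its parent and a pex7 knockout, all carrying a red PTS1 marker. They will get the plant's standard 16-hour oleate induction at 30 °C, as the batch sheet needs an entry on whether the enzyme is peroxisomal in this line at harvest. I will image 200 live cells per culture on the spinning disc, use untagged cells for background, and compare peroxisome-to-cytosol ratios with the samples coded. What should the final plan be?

The pex7 knockout is my reference for failed import, but it will also use oleate poorly, so it may have smaller peroxisomes and a different amount of thiolase at harvest. That could shift its ratio somewhat. Taking the ratio within each cell should absorb much of the expression difference, though, and I only need this strain to show what cytosolic enzyme looks like. The parent is the main comparison, and untagged cells account for autofluorescence.

The Pex13 deletion could also impair PTS1 import, weakening the red marker I use to find peroxisomes. That would risk selecting only the better importers, but diffuse red signal would be obvious in the same images, so it is unlikely to mislead me unnoticed. The marker should remain punctate in the pex7 knockout, which will also expose any red bleed-through posing as green import. Thiolase aggregates should generally fail to coincide with red puncta. Enzyme stuck on the peroxisome surface is harder to exclude optically, but I would expect limited docking sites to leave most of an abundant cargo visibly cytosolic.

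Sixteen hours could let a slow importer catch up with the parent, and mNeonGreen might itself affect import. Both would matter if I were claiming that the motif has no function. The batch sheet, however, asks where this enzyme is at harvest, and I am using the manufacturing fusion under the plant's own induction. An earlier time point or untagged thiolase would not change that entry. Three coded cultures of 200 cells each should comfortably resolve substantial mislocalisation.

I am fairly confident the plan answers the question, so I will run it unchanged. I will enter the line as peroxisomal, partly peroxisomal or cytosolic at the 16-hour harvest, according to where its culture-level ratios fall relative to the parent and knockout.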